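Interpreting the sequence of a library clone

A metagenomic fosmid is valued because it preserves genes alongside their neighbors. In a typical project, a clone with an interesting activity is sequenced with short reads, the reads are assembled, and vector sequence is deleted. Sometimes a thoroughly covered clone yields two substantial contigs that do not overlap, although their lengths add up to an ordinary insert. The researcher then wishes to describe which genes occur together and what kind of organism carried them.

Sharing a clone does not prove that two contigs shared a genome. They may be parts of one interrupted insert, or they may be separate fragments ligated into a circle with a complete vector at each boundary. Assembly of short reads reduces the two vectors to one, which is then deleted. Packaging does not reliably exclude such circles, as it tolerates about 38 to 52 kb. With an 8 kb vector, 31 kb of cloned DNA makes an acceptable molecule of either 39 or 47 kb.

The structure must therefore be determined first. DNA from a restreaked colony is sequenced with long reads and assembled with its vector intact, and each backbone must be bridged by reads with unique sequence on both flanks. An enzyme cutting once per backbone, and nowhere else, should then yield as many fragments as there are backbones.

Contigs joined without vector are interpreted as one region. Those divided by vector are annotated and classified independently, and the activity is located by subcloning. Without this evidence, their linkage and common origin should be reported as unknown.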